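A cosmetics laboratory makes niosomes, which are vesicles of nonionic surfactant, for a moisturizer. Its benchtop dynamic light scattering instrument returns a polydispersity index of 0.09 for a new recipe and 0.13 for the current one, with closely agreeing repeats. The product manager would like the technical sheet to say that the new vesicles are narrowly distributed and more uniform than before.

Question 1. Does 0.09 justify "narrowly distributed"?

It does not. Larger particles dominate the signal, so broad or mixed populations can score below 0.1. Taking the square root gives no reliable width either.

Question 2. Does beating 0.13 justify "more uniform"?

No, so small a gap can point the wrong way, however repeatable it is.

Question 3. What would support these claims?

Examine both recipes by transmission electron microscopy for other particle types. Then fit small-angle X-ray scattering curves with a suitable vesicle model, and compare each radius standard deviation divided by its mean.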